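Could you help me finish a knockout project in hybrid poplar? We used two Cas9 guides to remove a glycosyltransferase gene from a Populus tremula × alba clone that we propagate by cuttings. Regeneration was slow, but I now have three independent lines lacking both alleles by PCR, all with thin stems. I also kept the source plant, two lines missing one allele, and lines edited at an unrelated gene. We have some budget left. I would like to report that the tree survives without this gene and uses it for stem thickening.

Spend the money on comparing whole genomes with the source plant. Your hybrid's homologs differ at a great many sites, and editing can replace a long stretch of one with the other. If that loss of heterozygosity (LOH) helps cells survive the deletion, regeneration may select it every time. Three lines could then pass PCR and look alike without supporting either claim. I cannot say how often this happens in poplar, so check your own material.

1. Tabulate explants treated and lines recovered for each edit. A shortage of nulls is a warning, although plentiful nulls would not rule out LOH.

2. Sequence the source plant, all three nulls, the single-allele lines and the unrelated edits. The controls show what editing and tissue culture do anyway.

3. Identify the source plant's heterozygous sites. For every line, plot alternate reads divided by total reads at those sites along each chromosome. Runs moving from about 0.5 to 0 or 1 are LOH. This is the decisive step. Zoom in beside the target too, since tracts can be shorter than a kilobase.

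4. Compute copy number as 2 × window depth / median nuclear depth, with windows of about 500 bases. A tract at two is copy-neutral, one indicates loss, and three indicates gain.

5. Compare tract endpoints and note whether tremula or alba sequence remains. LOH just as common in controls implicates the procedure. LOH restricted to nulls, especially favoring one haplotype, suggests selection, although three lines could coincide.

6. If the nulls keep parental heterozygosity and show nothing else suspect, report the gene as dispensable under your growth conditions. If all have extensive LOH, report viability in that background only, and treat stem thickness as confounded.

7. In the latter case, test function by comparing each null with its own add-back, or by measuring the sequenced single-allele lines. Rescue will not establish that the original tree could survive the deletion. For that, delete both native alleles under a covering copy, verify heterozygosity, shut the copy off, and sequence any survivors.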